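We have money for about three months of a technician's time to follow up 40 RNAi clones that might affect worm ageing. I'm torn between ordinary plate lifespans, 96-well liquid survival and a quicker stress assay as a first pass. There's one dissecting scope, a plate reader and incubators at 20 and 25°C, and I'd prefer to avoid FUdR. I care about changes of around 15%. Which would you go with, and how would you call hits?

I'd use ordinary plates at 20°C in two stages. Liquid survival is awkward without FUdR or a sterile strain, and stress resistance can miss real longevity effects.

- Spend seven weeks screening in two overlapping batches of 20 clones, with three plates of 25 to 30 worms each. That gives a reasonable chance of catching 15% changes, but time a practice session, because your scope is the bottleneck.
- Give each batch six empty-vector plates and a daf-2 RNAi control. Use HT115 on 1 mM IPTG with carbenicillin, starting at L4 to avoid developmental effects.
- Transfer every day or two during egg laying, then score blind three times weekly.
- Shortlist up to six clones that shift mean lifespan by about 10% or more against their batch control, with plates broadly agreeing. Sequence those inserts.
- Use the remaining time for two independent, overlapping repeats with 100 to 120 worms per clone. Call hits when both agree in direction and the confirmation data pass a Holm-adjusted p below 0.05, using a Cox model with run as a fixed effect and plate as a random effect. If a clone's screening curve separates from the control early and then converges, Cox and logrank tests can miss the effect. For that clone, specify a generalized Wilcoxon test stratified by run before starting the repeats, since it weights early deaths more, and report logrank alongside it.

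If transfers prove unmanageable, screen a temperature-sensitive sterile strain such as CF512 at 25°C. It is faster and avoids most picking, but effects can depend on temperature, so confirm in N2 at 20°C.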